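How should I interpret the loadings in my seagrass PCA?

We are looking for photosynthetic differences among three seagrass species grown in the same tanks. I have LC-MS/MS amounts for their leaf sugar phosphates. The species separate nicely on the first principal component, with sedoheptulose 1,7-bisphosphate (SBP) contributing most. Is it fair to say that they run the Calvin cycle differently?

Best answer: Delete SBP and every ratio containing it, redo any normalisation that used it, and rerun the PCA. If the species still separate, that finding is on firmer ground.

The worry comes from cassava and maize, where half or more of apparent SBP can escape labelling by ¹³CO₂. That portion is either idle SBP or a lookalike molecule, and passes checks against standards regardless. Your plants may or may not share this trait. If the separation disappears, withhold the claim until a ¹³C time course shows how much SBP turns over in each species.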